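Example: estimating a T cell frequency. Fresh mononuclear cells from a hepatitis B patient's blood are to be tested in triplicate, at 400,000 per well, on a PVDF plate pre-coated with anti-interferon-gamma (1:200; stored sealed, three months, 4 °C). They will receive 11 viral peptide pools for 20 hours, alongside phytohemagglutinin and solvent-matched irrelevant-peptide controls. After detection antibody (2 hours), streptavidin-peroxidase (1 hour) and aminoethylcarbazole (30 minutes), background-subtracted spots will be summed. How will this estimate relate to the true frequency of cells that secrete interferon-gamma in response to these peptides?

A responding cell is counted only if enough interferon-gamma is captured nearby to make a visible spot, so antibody deterioration during storage deserves consideration. However, adsorbed IgG is generally stable when sealed at 4 °C, and coating normally provides excess capacity. A modest loss would make spots fainter before it removed many. Three months is therefore unlikely to matter, and the phytohemagglutinin wells would expose gross failure.

Crowding could merge spots, but hepatitis B responses in blood are usually sparse, well below the several hundred spots per well at which this becomes serious. Using 400,000 cells also favours antigen presentation. Summing pools could count a response twice if its epitope occurs in two pools, but this should be minor unless the pools share many sequences, as in a matrix layout.

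The sum should therefore be a reasonable estimate of the frequency of cells secreting interferon-gamma to these peptides within 20 hours, probably slightly low because the weakest secretors are missed. No correction for plate age is warranted. Subtracting the control mean from each pool mean, summing and multiplying by 2.5 gives spot-forming cells per million mononuclear cells.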